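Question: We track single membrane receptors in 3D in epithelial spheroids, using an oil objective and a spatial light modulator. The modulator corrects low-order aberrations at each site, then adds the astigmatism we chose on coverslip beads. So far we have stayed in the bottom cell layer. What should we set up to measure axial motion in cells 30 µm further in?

Best answer: Most people reuse the bead setting, but higher-order spherical aberration survives correction and rounds the spots at depth, compressing apparent axial motion. Recalibrating cannot restore that sensitivity. You need more astigmatism as you go deeper.

Record the width difference, wx − wy, against z near the coverslip. Simulate the point spread function at each depth with your refractive indices, refocus, and remove only the modes your modulator corrects. Try several astigmatism amplitudes, fit the simulated spots, and choose the amplitude that reproduces your reference curve. Apply it after correction, then check against stage steps scaled for focal shift.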